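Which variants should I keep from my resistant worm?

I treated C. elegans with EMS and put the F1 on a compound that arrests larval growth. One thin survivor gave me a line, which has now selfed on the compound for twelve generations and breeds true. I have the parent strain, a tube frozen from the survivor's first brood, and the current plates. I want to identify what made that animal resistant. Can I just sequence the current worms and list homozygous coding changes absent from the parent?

Best answer: Sequence that first brood alongside the parent, and keep heterozygous calls too.

Your F1 may have survived because it was heterozygous for two recessive mutations in one pathway, which is called nonallelic noncomplementation. If one suffices when homozygous, selection can fix it while a partner with lethal or sterile homozygotes disappears. Today's line could breed true, and even be rescued by one gene, with half the explanation missing.

Retain missense, nonsense, splice and frameshift changes, including those in essential genes. Don't require allele fractions near 0.5 or presence in today's worms. Map, then test every remaining candidate by RNAi in wild type on the compound, even after one scores. A negative knockdown excludes nothing.

Recreate your best allele in a clean background. If heterozygotes survive as the founder did, it is dominant and you can stop. If only homozygotes survive, compare candidate double heterozygotes with both singles at the original dose, scoring many animals. Keep lethal or sterile partners balanced.

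Evidence for partner loss is thin and its frequency is unknown, so let those crosses decide.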